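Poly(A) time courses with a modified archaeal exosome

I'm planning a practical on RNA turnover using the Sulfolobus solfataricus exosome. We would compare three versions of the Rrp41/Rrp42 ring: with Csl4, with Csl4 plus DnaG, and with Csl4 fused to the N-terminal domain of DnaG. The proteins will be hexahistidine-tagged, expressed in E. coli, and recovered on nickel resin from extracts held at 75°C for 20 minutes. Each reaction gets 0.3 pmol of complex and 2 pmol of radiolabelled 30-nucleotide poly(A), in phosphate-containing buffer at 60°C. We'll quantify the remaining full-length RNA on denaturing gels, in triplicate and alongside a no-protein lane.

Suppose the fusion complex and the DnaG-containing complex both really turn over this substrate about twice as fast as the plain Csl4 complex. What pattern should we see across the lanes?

Let's follow the RNA. We start with 2 pmol of 30-mer and 0.3 pmol of complex, about seven molecules per enzyme, so emptying the band takes several rounds. With phosphate and the usual magnesium, the ring removes nucleotides from the 3′ end as ADP. Assuming a 5′ label, the signal moves into shorter fragments. RNA that is merely bound to DnaG is released in the denaturing loading buffer and returns to the full-length band, so binding will not look like degradation.

Could something else consume it? An E. coli ribonuclease might accompany the fusion protein, and the no-protein lane would not reveal that. To fake a doubling, though, it would have to match the exosome's own activity after 20 minutes at 75°C, nickel purification and an assay at 60°C. The main E. coli exonucleases should be largely inactivated by that treatment, and all three preparations go through it. Any surviving trace is unlikely to compete with a thermophilic enzyme.

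Could the RNA get longer instead? The exosome can run backwards using ADP, but complete digestion releases at most about 60 pmol, or roughly 6 μM in a 10 μL reaction. Against the usual millimolar phosphate, that is too little to matter.

So we should see a steady full-length band without protein, a declining band with Csl4 alone, and similar, faster declines with DnaG and with the fusion, accompanied by earlier accumulation of short products. Those two should reach any given level of depletion in about half the time. For illustration, if decay is roughly exponential, they will have about 25% left when the plain complex has 50%. All three will converge as the substrate runs out, so we should read the twofold difference from the early slopes or half-times.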